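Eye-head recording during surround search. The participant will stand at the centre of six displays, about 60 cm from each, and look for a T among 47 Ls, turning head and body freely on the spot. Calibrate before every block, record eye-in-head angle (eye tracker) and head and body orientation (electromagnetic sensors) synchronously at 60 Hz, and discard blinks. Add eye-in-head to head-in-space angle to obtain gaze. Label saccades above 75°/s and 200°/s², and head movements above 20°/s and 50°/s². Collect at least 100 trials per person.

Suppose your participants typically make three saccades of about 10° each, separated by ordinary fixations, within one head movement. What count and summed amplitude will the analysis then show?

I start with what the sensors measure: rotation of the eye in the head, and of the head in space. During a fixation within a head movement, the vestibulo-ocular reflex turns the eye backwards at about head speed. A brisk turn could push that counter-rotation past 75°/s in the eye trace alone, but adding the synchronous head signal cancels it. With no saccades at all, I would see nearly flat gaze. Even a 10% mismatch during a 100°/s turn leaves only 10°/s.

Could body movement imitate a saccade? Rotation is already included in head-in-space angle, but translation changes the direction to a fixated letter. At 60 cm, a rough 10 to 20 cm/s of sideways head travel produces 10 to 20°/s of gaze drift. Reaching 75°/s would take about 80 cm/s, which is implausible while inspecting letters on the spot. Modest threshold changes would therefore leave the count alone.

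Could the sampling hide real saccades? A 10° saccade lasts roughly 45 ms, or two to three sample intervals, and averages over 200°/s, with acceleration in the thousands of degrees per second squared. It clears both thresholds comfortably, although its slow edges may be slightly trimmed. Ordinary fixations of 200 to 300 ms provide a dozen or more slow samples, so neighbouring saccades will not merge.

Labelling saccades on the gaze trace, I expect three saccades within the one head movement, with a summed amplitude of about 30°, perhaps slightly less from that trimming.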